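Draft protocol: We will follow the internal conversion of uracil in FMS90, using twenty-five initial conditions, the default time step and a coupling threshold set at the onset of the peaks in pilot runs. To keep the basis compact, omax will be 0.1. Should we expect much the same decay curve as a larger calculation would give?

Comments: Missed coupling regions would be the obvious fear, but your pilot-based threshold covers them. The economy, though, comes from pushing a two-sided criterion to one end. When the same value is a pass mark in one test and an upper limit in another, making the first easy makes the second severe.

Here, even modest overlap with an existing function will disqualify a child that could have received population. Suspect decay that is too slow, although only a comparison can show how much uracil is affected.

Going to 0.9 is no cure. The parent-child overlap at spawning must exceed omax, while the back-propagated child's overlap with existing functions must stay under it, so both extremes can impede transfer.

1. Replace 0.1 with 0.5.
2. Run a few identical initial conditions at 0.4 and 0.6, which should give similar curves.
3. If they disagree, tally accepted spawns and the reasons for rejection before starting production.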